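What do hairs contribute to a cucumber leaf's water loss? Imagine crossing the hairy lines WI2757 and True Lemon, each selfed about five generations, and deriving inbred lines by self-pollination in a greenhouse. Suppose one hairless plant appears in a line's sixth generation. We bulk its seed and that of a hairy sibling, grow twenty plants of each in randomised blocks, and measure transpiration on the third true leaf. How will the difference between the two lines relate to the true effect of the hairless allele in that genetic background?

We would expect the difference to approximate the allele's effect, because siblings from an inbred line share almost their whole genome, and randomised blocks and a matched leaf position even out environment and leaf age.

What could undo this is leftover variation from the cross, since other transpiration genes might still be segregating. However, the siblings' fifth-generation parent would be heterozygous at only roughly 6% of the loci distinguishing WI2757 from True Lemon, and the siblings would be fixed for opposite alleles at roughly 1%. A sizeable bias would need a strong transpiration gene to fall in those few segments, which is unlikely, and we would need to consider background only if the measured difference were very small. The hairy sibling might also carry the recessive allele, but its hairless offspring would be obvious and we would use only hairy plants.

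The straightforward reading holds. These are near-isogenic lines, and their difference should be a good estimate, within sampling error, of what the hairless allele does to transpiration in that background.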